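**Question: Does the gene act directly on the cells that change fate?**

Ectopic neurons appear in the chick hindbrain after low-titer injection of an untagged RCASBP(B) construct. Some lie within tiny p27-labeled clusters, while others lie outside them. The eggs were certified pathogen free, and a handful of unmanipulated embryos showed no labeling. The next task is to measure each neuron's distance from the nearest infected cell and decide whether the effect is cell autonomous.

**Check first:** Those distances require true infection boundaries. Certified embryos often express their own Gag, including p27, in clusters indistinguishable from small clones. This can make an uninfected neuron look infected, falsely suggesting autonomy. Unstained flockmates offer no guarantee, since expression varies from egg to egg.

**Remedy:** Costain the neurons with subgroup B-specific envelope antiserum, or hybridize to the B-specific parts of gp85. Endogenous loci carry subgroup E envelope and should remain dark, which you should confirm on uninjected Gag-positive sections. Measure distances to envelope-positive cells, and verify transgene expression there before judging autonomy.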